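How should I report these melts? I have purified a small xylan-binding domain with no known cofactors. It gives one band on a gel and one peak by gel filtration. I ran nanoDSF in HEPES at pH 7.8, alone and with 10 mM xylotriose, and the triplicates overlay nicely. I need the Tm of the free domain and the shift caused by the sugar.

Most people would average the triplicates and subtract, but that assumes nothing else is bound. Even a protein with no known metal site can collect zinc from reagents on its surface histidines and carboxylates. Such metal can survive chromatography and raise Tm equally in every replicate. Your sugar could supply it too, since a 0.1 mol% impurity gives 10 µM.

Keep half your stock untreated. Wash Chelex resin in assay buffer until the pH holds, then gently mix it with protein, buffer and sugar separately, at about 50 mg/mL for an hour. Remove the resin, use metal-free plastic, and recheck pH and protein concentration. Melt treated and untreated samples, with and without sugar, in matched triplicates.

If treatment lowers Tm well beyond replicate scatter, suspect metal. Confirm that 1 mM EDTA gives a similar value, a second treatment changes nothing, and one equivalent of the suspected metal raises Tm again.

Report the treated baseline, stating the treatment, and calculate the shift as Tm(treated, with sugar) − Tm(treated, alone). How often this matters is unknown, so check your own preparation.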